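The G42 mouse reporter is used to guide electrodes to fast-spiking inhibitory neurons. It does so in neocortex, but in piriform cortex, which processes smell, the glowing cells are a slower population. Recording more of them would never correct the mistaken identity. What a genetic tool selects has to be established tissue by tissue.

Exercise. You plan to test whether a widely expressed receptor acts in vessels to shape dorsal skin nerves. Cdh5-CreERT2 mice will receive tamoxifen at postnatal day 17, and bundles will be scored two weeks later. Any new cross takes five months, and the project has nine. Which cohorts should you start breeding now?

Solution. As with G42, one transgene is being trusted to pick one cell type, although local cells may also activate it. Here the intended cells are still targeted, but they have company. Skin perineurium, the sheath of nerve bundles, expresses VE-cadherin and is recombined, and receptor loss there can alter branching. Breeding this line alone risks overcrediting vessels, with no time left for another cross.

Since its phenotype would implicate only Cdh5-expressing cells generally, start a discriminating cross at once. An endothelial claim needs a driver verified to spare perineurium. To test the sheath, breed Krt19-CreERT mutants and controls, both carrying a reporter, because labelling is sparse and branches must be counted per labelled nerve. Schedule harvests at matching hair cycle stages, allowing time to check the follicles that this driver also targets.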